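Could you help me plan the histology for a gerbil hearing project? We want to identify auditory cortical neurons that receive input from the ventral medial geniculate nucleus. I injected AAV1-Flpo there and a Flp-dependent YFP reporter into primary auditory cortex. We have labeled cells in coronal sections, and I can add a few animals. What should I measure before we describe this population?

Incoming terminals and outgoing projection neurons often occupy different territories, which can reveal how AAV1 traveled. Here, thalamic terminals concentrate in the middle layers, whereas cells projecting back lie mainly in layer 6. YFP alone is ambiguous because AAV1 also moves retrogradely.

Do not predict the answer from pathway size. AAV1-Flpo in rat external globus pallidus, at 7 × 10^12 vg/mL, appears to activate a striatal reporter mostly in recipients despite a massive return projection. Findings elsewhere are uneven, and retrograde labeling could be substantial in your circuit, so measure it.

Trace axons anterogradely from your thalamic site in some gerbils, and inject FluoroGold there in others. Define layers with an independent counterstain. Within the reporter's spread, count equal areas of the middle layers and layer 6, then calculate middle/(middle + layer 6) per animal for boutons, FluoroGold cells and YFP cells. Confirm that your reporter's capsid transduces both depths using a constitutive version.

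A strong shift toward the bouton value supports transsynaptic labeling, while resemblance to FluoroGold suggests retrograde transport. Individual deep cells remain ambiguous, since they can receive thalamic input too.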